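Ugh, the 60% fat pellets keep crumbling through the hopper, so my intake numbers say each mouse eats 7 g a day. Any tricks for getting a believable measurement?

Most of that 7 g is probably in the bedding, since mice usually eat about 2.5 to 3 g of this diet daily. I'd bypass the hopper.

1. Put two or three firm, weighed pellets in a heavy dish. Replace them every day or two, because they soften at room temperature.
2. Swap loose bedding for a paper liner, keep a shelter, and allow three days to acclimate.
3. Weigh at the same time daily for four or five days, subtracting both leftovers and spillage from the food offered. Remove feces and dry any wet crumbs first.
4. Keep a dish in an empty cage to correct for moisture changes.

If a few mice still read high, look for grinding, and give those cages the diet packed into a jar with a perforated lid.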